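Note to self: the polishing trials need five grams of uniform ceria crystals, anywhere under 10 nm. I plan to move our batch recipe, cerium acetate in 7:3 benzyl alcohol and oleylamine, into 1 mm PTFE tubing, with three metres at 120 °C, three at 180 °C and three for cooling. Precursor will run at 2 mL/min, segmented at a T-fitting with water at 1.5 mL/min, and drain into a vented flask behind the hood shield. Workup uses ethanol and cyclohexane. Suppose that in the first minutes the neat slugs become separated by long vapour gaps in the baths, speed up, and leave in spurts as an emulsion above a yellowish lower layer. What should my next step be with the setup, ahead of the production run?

Three metres of 1 mm tubing holds about 2.4 mL, so at 3.5 mL/min I nominally have forty seconds per bath. With an open outlet, water should boil in both hot sections, which explains the gaps and spurts without a leak or decomposition. The real heating time will be much shorter and less even than I calculated.

Does the product care? Cerium acetate meeting hot water and excess amine should hydrolyse quickly, and ceria is so insoluble that it tends to nucleate abundantly and then grow very little, especially under oleylamine. I therefore expect size to level off at a few nanometres across a broad range of times. Much longer heating might coarsen it, while very brief heating would mainly cost conversion or crystallinity. Anything uniform below 10 nm will do.

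I could suppress boiling, but water at 180 °C needs about ten bar plus a margin, which is an uncomfortable demand on softened PTFE and its fittings. Cooling below 100 °C would restore tidy slugs while possibly slowing crystallization, and replacing the water would remove a likely reactant. None of those changes is justified by the appearance of the flow alone.

The emulsion is unsurprising with oleylamine and acetate present, and ethanol should break it. The yellowish layer is compatible with fine ceria, though oxidized organics could look similar, so colour proves little. Deposits could eventually block the tube, but accelerating slugs do not suggest that, and the spurts are already discharging into a vented, shielded flask after cooling.

I will leave the setup unchanged and unpressurized, and collect a short timed fraction through the normal workup before committing the remaining precursor. I will check size spread and crystallinity by electron microscopy, and weigh the oxide yield to set the running time for five grams. I am moderately confident that the crystals will meet the specification despite the boiling, and less sure that the yield will be high.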